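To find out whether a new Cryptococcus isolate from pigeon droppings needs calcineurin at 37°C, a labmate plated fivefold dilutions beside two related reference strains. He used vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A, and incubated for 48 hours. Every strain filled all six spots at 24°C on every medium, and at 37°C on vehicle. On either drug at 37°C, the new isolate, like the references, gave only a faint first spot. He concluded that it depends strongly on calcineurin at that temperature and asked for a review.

His reading is sound. Inhibitor plates risk understating dependence when a strain responds weakly. In that case, both drugs may be inhibiting incompletely, despite their different binding proteins and their success in relatives. One would then expect a deletion to be more damaging, and would check any residual mutant growth in liquid, where an advantage on agar can disappear.

Here, both drugs all but abolished the new isolate's growth at 37°C. There is no tolerance to explain, and more complete inhibition could only reinforce his conclusion. In sensitive strains, inhibitors can approximate deletion well, so he can finish the ordinary analysis.

1. Confirm that heat and solvent alone are tolerated. Growth through six spots on vehicle at 37°C shows that they are.
2. Check for general drug toxicity, which could exaggerate dependence. Full growth on both drugs at 24°C argues against it. The same strong effect through FKBP12 and through cyclophilin A also makes an unrelated target less likely.
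3. Estimate the reduction against vehicle as roughly 5^n for n lost spots. Five lost spots give 5^5, or about 3,000-fold. Because the remaining spot is faint and the assay is coarse, "thousands-fold or more" is precise enough.
4. Compare the isolate with the references. All three belong in the strongly dependent class, although they are too near the assay's floor to be ranked within it.
5. If he wants to distinguish arrest from death, he can move the warm plates to 24°C for another 48 hours and look for recovery. Either outcome leaves the growth requirement intact.
6. Report the doses, temperatures, and incubation time, and state that the evidence comes from inhibitors on agar.

He does not need to build deletion mutants to answer this question. He can record that the isolate, like its relatives, relies strongly on calcineurin for growth at 37°C.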